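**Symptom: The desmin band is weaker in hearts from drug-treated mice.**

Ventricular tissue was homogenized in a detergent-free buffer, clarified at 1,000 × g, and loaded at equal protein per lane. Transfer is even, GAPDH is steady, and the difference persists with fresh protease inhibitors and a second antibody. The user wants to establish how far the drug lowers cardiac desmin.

Reporting this as depletion could mistake a change in sedimentation for a change in amount. Cytoskeletal proteins readily enter the clarification pellet, and treatment can alter the share that does. Soluble GAPDH stays behind and reveals nothing about this.

**Test:** Solubilize matched tissue in hot SDS sample buffer and blot it without clarification. Next, prepare the usual homogenate, keep an input aliquot, and spin the remainder. Make the pellet up to the volume of the supernatant, boil both in sample buffer, and load by equal volume instead of equal protein. Verify that the two signals together approximate the equivalent input. For each animal, calculate p = pellet/(pellet + supernatant).

**Interpretation:** Take the change in abundance from the unclarified samples. If their signal holds while p rises, desmin has redistributed. If it falls while p holds, desmin is reduced. Both may happen. Unbroken tissue and aggregates also pellet, so check that homogenization was comparable and examine stained sections.

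**Prevention:** Rely on clarified samples only when p is negligible or equal between groups.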